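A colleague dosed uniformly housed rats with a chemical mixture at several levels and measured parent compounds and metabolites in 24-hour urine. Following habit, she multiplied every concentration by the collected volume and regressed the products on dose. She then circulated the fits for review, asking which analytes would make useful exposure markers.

The review should request the concentration fits before any marker is chosen. Her conversion may have weakened most of the relationships. This design probably evens out much of the dilution already, whereas incomplete collection makes volume noisy. Even polar metabolites may improve by mere hundredths in R², or deteriorate, so their scatter cannot simply be blamed on water.

Because the evidence is slim, she should compare both measures for each analyte in the same rats, bootstrapping the R² difference within dose groups. Concentration stays unless clearly beaten, although any mass balance still requires amounts.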